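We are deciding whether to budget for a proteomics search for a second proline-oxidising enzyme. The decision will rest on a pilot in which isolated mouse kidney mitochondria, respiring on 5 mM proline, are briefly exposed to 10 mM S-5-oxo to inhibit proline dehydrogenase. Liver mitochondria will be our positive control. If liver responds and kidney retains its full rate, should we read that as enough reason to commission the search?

A quick reading would mistake the familiar enzyme for a new one. Kidney respiration resists S-5-oxo under these conditions while still running through proline dehydrogenase, and a liver control cannot demonstrate blockade in kidney.

Rebuild the pilot around tetrahydro-2-furoic acid (THFA), which inhibits proline respiration in each tissue. Use graded doses to 10 mM, alongside vehicle and a succinate-only specificity check. Surviving respiration suggests another route only if a direct assay shows the enzyme virtually silenced under the same conditions. Do not fund the search on the S-5-oxo result.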